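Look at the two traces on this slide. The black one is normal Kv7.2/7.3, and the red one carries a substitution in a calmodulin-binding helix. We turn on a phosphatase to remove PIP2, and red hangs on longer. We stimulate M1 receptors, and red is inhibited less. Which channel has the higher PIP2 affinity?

You can't tell yet. Red might just exchange lipid slowly, which could fool both tests. So ask how much current each channel gives at rest, then supply extra PIP2 by coexpressing PIP5K. At a saturating voltage, divide mean current density with the kinase by that without. If red reaches the surface normally, starts low, gains more and catches up with black, it apparently needs more PIP2, however slowly it decays. We have few examples of this reversal, so check it by titrating diC8-PIP2 onto excised patches.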